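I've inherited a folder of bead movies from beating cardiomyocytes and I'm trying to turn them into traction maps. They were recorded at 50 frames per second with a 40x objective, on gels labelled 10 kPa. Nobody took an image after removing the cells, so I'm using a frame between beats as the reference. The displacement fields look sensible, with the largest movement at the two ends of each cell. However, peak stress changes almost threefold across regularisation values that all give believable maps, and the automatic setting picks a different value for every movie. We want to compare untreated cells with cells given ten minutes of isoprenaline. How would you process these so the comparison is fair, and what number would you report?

Use one fixed regularisation value for every movie, and report peak total contractile force per cell. Peak stress depends heavily on smoothing, whereas integrated measures are more stable. Choosing the value separately for each movie can smooth the groups differently and distort the drug effect.

Take about ten movies spanning both conditions, find the automatic or L-curve value at peak contraction for each, and fix the median. Keep the displacement window, grid spacing and filtering identical too. Windows of 32 pixels with 50 to 75% overlap are a reasonable start if each contains several beads. Check the pixel size in the metadata, and use the same Poisson's ratio throughout, usually 0.45 to 0.5.

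Your reference is fine, but it measures the active twitch and excludes resting tension. Average several fully relaxed frames to reduce noise. Check that the treated cells still reach a flat baseline between beats, because incomplete relaxation at faster rates would make you underestimate their contraction.

For each frame, sum traction magnitude times grid area within the cell outline, expanded by a fixed few micrometres to catch the ends. Average the peaks of five or more beats where available, and report the result in nN. The vector sum should be near zero, and a cell-free patch will give you the noise floor. Strain energy is a useful second measure, and bead displacement provides a check that needs no regularisation.

Report beat rate, time to peak and time to 50% relaxation as well. Isoprenaline often changes these more clearly than force, particularly in immature cells, and rate itself affects force if they weren't paced.

Finally, rerun everything at a third of and three times your chosen value to see whether the treatment effect holds. Use paired ratios if the same cells were filmed before and after, and treat independent cultures as your replicates. State that 10 kPa is nominal, since any stiffness error scales absolute force but cancels in ratios from the same gel.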